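Dear student,

A mouse lacking alpha-synuclein can keep more nerve fibres than a normal mouse after spinal injury, and yet walk worse. Its surviving circuits probably receive too little dopamine drive. Anyone judging tissue protection by walking would miss the benefit, which has to be counted in sections.

Bacteria offer an error in the other direction. Their swimming is scored by spread through soft agar, but bile salts can weaken the gel, probably flattering the swimmers. In each case something stands between the property and the score, and the experiment seems to alter that too. This brings me to your project.

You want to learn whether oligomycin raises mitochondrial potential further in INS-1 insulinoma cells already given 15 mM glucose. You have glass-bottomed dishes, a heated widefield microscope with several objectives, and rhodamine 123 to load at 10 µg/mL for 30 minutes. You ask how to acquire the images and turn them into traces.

At that loading, hyperpolarization draws dye from the cytosol into mitochondria, where it is quenched. Total brightness reports this only if mitochondrial light holds steady, just as walking requires comparable drive, and spreading requires comparable gels. Those examples can't tell us the direction of error, but it is known here: oligomycin can dim the mitochondria, possibly by changing their structure. Whole-cell traces can then show, dish after dish, a hyperpolarization that never occurred.

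So read the nucleus, whose dye follows the cytosol's. Use a 60×, NA 1.4 objective, and record baseline, glucose, oligomycin and finally 1 µM FCCP. High-pass filter the series, make a maximum projection over time, and draw nuclear regions untouched by mitochondria. Measure these in the unfiltered images, subtract background, and divide by baseline, checking that FCCP raises them. Plot the filtered mitochondrial signal alongside, and accept an oligomycin hyperpolarization only if the nuclear trace falls.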